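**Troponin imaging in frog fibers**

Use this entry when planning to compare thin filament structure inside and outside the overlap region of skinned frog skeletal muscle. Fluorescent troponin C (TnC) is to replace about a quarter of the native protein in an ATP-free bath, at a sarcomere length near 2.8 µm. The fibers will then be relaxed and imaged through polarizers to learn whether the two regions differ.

The ATP-free bath means that this partial exchange takes place in rigor. In glycerinated rabbit psoas, at about 2.6 µm and 30% replacement, rigor exchange leaves TnC brightest in the I-band and regulatory light chain brightest near the thick filament's center. Outcomes differ from lab to lab, and our species and length differ too, so treat that pattern as a reason to check the frog fibers.

1. **Record sarcomere length in the exchange bath.** It determines which sites lie within overlap while the label enters.

2. **Measure the point spread function (PSF).** Blur near 500 nm dims the ends of even uniformly labeled filaments, so dimness alone does not establish poor exchange.

3. **Acquire four images, pairing parallel and perpendicular excitation with parallel and perpendicular emission.** Any single image confounds the amount of probe with its direction.

4. **Compare total intensity with a uniformly labeled model blurred by the PSF.** Retain uniform density when they match, and otherwise fit each zone's density. This establishes the direction and size of any bias, which could otherwise pass for structure.

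5. **Obtain P2 = (3⟨cos²θ⟩ − 1)/2 from the four images.** Here θ is the angle the probe makes with the filament. This is the most important step, because P2 describes the labeled molecules' orientation independently of overall brightness. In relaxed psoas, TnC's P2 stays flat despite uneven intensity.

6. **Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].** The convolution, ⊗, accounts for mixing between zones, weighted by label density, ρ. Begin with 10% nonspecific binding and adjust it, since some probe may bind elsewhere.

7. **Compare the sarcomere average with whole-fiber P2.** They should be similar, but an average can conceal errors in individual zones.

8. **Repeat any fit that used zonal densities with uniform density.** This exposes dependence on the labeling assumption. Accept a regional difference when both fits support it.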